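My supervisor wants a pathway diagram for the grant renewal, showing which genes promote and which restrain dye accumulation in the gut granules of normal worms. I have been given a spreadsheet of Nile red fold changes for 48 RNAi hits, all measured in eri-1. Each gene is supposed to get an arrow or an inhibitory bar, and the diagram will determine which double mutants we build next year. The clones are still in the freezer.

Every arrow is a claim about direction in wild type, and I only have directions in eri-1. Copying them over assumes that the mutation just turns up the volume. Many effects probably will be smaller versions of these, but I should expect perhaps two or three to point the other way, possibly strongly. That estimate has little evidence behind it, yet one wrong arrow could waste months of crosses. Choosing only big hits or gut-specific genes won't guarantee safety.

So the diagram stays provisional until I do the following.

1. I'll stain stage-matched N2 and eri-1 in the same sessions, testing two-sided and keeping the contrary results. Knockdowns of pgp-2 and glo-3 should lower both signals and show that the assay works.
2. I'll express each effect as log2(RNAi signal / that strain's empty-vector signal). On a plot of N2 against eri-1, with the diagonal and both zero lines, I'll inspect the opposite-sign quadrants however good the correlation looks.
3. I'll sort the genes into retained, weakened, unresolved and reversed. The first two groups get tentative arrows or bars, and unresolved genes get no sign. A reversal needs confidence intervals on opposite sides of zero and an independent repeat.
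4. I'll examine the reversed animals for arrest, smallness or gut injury, because sick worms may take up dye differently.
5. I'll cut those clones with empty-vector bacteria and feed them to eri-1. If milder knockdown gives N2's direction, the gene's effect probably depends on how much product remains. Otherwise, I'll compare gut-restricted with neuronal knockdown, since eri-1 may expose an opposing role in neurons. Both ideas are only plausible, and batch or eri-1's own physiology might matter.
6. I'll require a mutant allele or tissue-specific rescue before giving a reversed gene either symbol.

Until then, reversed genes get their own box in the figure, and no double mutant gets planned around their sign.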